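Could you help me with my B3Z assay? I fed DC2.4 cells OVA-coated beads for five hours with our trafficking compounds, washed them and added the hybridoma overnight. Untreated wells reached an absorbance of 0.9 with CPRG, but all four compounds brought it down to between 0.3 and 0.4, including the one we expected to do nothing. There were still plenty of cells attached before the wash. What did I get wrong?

My best bet is something all four treatments share, most likely the solvent, since you compared them with untreated wells. Check the final DMSO concentration, aim for 0.1 to 0.2% or less, and match it in every well.

Next comes compound carryover onto the B3Z cells. Wash three times, or fix the DC2.4 cells after the pulse with 1% paraformaldehyde for ten minutes, quench with glycine and wash well. Cell loss is also possible, because stressed cells can look attached and then leave with the wash. Check numbers and viability afterwards, and lower the doses if either falls.

One plate should separate these. Run untreated, vehicle and three doses of each compound against both beads and a SIINFEKL titration, roughly 1 pM to 10 nM. If vehicle alone reproduces the drop, it's the solvent. If compounds also lower the peptide response, suspect cell loss, reduced surface MHC I or carryover, with rescue by fixation favouring carryover. Include wells without antigen, since 0.3 may be near background.

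If only the bead response falls and vehicle is clean, the effects may be real, even for your supposed negative control. Measure uptake with fluorescent beads, or add the compounds after an hour of phagocytosis and a wash, before attributing them to trafficking. At that stage, also compare surface H-2Kb after five hours with compound or vehicle, since a normal peptide response can hide MHC I loss, especially near saturation.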